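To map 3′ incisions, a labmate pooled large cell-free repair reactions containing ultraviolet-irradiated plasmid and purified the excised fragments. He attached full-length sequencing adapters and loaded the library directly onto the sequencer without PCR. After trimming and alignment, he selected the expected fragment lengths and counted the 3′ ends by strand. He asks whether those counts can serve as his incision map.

Such reads arise when excised fragments gain adapters, with the 3′ junction marking the cut. In libraries amplified with KAPA HiFi, unligated fragments can also enter through priming on adapter-like insert bases. Trimming then shortens them, so reads followed by the adapter's first three bases may need discarding.

His library never underwent PCR, so that route was absent and the junctions came from ligation. Filtering on downstream bases would only remove genuine cuts. He should keep his counts and place each incision immediately after the read's 3′ terminal base.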